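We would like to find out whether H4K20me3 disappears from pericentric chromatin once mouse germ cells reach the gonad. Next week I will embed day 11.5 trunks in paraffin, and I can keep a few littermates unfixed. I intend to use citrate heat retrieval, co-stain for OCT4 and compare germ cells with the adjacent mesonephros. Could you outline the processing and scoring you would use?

Keep the paraffin and citrate, but add a long, warm post-fix on the slide. Retrieval alone leaves these germ cells looking as though H4K20me3 has gone when it has only decreased. The mesonephros will stain regardless, so it cannot validate that negative.

Begin with three hours in ice-cold 4% paraformaldehyde before embedding. After dewaxing, post-fix sections for 30 minutes at 37 °C, using both the time and the warmth. Give adjacent sections just 10 minutes at room temperature. Keep retrieval, staining and imaging the same, and look for pericentric foci in OCT4-positive nuclei. Foci confined to the extended condition mean that the disappearance was artificial.

Use the unfixed littermates for spreads, which are more consistent and can reveal targets that post-fixing misses. Dissociate the gonads and let the cells dry gradually on slides covered with fixative containing Triton X-100. After staining, compare mean intensities over germ and somatic DAPI foci.

Expect weaker signal in the germ cells. If either preparation shows it, report H4K20me3 as retained, along with any measured reduction.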